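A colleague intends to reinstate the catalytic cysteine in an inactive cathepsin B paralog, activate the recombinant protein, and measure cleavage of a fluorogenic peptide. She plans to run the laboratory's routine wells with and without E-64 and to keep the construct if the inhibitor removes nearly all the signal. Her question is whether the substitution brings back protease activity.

Her acceptance rule could discard a working enzyme. Cysteine-restored TrCB1.6 is active, although unstable, and about a third of its activity escapes 100 µM E-64. Whether other revived paralogs resist is unknown, so she should measure inhibition as its own question, with a vehicle control held equally long. The essential addition is the inactive parent, processed identically, together with a mock containing only the activating protease. She should keep the construct if it cleaves substrate while those two stay at background, even if inhibition is incomplete.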